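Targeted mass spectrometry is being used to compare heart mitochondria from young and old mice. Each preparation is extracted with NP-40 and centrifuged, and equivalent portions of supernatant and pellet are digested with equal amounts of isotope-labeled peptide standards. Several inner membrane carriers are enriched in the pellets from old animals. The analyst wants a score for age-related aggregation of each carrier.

Add a paired aliquot that is sonicated in NP-40 before centrifugation, and process it identically thereafter. The need follows from what the spectrometer receives: digestion erases any distinction between resistant aggregates and material that gentle extraction simply left undispersed.

For each carrier, let P and S be the standard-normalized pellet and supernatant amounts, and define F = P/(P + S). If a is the resistant share and b the dispersible sedimenting share, then

F(unsonicated) = a + b.

Writing Δ for old minus young gives ΔF(unsonicated) = Δa + Δb. This obvious score can be positive even when Δa is zero. Adequate sonication moves b into the supernatant, leaving

ΔF(sonicated) ≈ Δa.

Use this as the aggregation score, and report ΔF(unsonicated) − ΔF(sonicated) as the sonication-sensitive change, which may include weak aggregates.

To justify the approximation, increase pulses on ice until F levels off, while a known aggregate remains insoluble and SOD2 and VDAC are extracted. Too few proteins have been characterized to assume a value for b, so measure both aliquots for every carrier.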